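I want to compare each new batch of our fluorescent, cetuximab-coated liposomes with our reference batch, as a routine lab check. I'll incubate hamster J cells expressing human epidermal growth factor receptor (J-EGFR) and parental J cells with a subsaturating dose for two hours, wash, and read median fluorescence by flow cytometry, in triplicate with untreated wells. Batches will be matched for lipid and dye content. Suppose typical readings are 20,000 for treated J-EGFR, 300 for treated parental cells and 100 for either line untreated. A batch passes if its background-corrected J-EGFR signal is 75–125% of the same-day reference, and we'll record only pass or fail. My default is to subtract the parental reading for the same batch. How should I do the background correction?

Let's see what each subtraction would remove. The untreated wells give you the cells' own fluorescence, which is 100 in both lines. The treated parental cells give you that plus whatever liposome sticks or gets taken up without human EGFR, which adds another 200. So subtracting parental leaves 19,700, and subtracting untreated leaves 19,900. Those are about 1% apart, and much of that should cancel when you divide by a reference corrected the same way.

Could it still flip a verdict, given that you only keep pass or fail? With a reference reading 20,000 and parental readings of 300, a batch passes between raw readings of 15,075 and 24,925. Using untreated wells, the limits become 15,025 and 24,975. Each boundary moves by just 50 units, so only a batch already sitting on the line would be affected, and I'd expect your triplicates to vary by more than that.

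I do wonder whether the parental cells are a perfect stand-in, since the engineered line might take up liposomes nonspecifically at a different rate. But even if its nonspecific uptake were double, we'd be missing 200 out of nearly 20,000, in both batch and reference. Any cetuximab binding to a hamster receptor is already contained in that small parental signal, so that can't matter much either.

What about an unusually sticky batch, though? Say it added 5,000 to both lines. Subtracting untreated cells would credit all of that to targeting and could rescue a poorly targeted batch. Subtracting that batch's own parental reading would remove it, which is what you want when the criterion is EGFR-dependent signal. So where the choice starts to matter, your default behaves sensibly, and you're running those wells anyway.

The other things that could distort the ratio are brightness, saturation and daily variation in the cells or cytometer. You've matched lipid and dye, chosen a subsaturating dose and included a same-day reference, so none of them calls for a different correction.

I'd keep what you have. Subtract each batch's treated parental reading from its treated J-EGFR reading, do the same for the reference, and pass the batch if the ratio falls between 75% and 125%.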